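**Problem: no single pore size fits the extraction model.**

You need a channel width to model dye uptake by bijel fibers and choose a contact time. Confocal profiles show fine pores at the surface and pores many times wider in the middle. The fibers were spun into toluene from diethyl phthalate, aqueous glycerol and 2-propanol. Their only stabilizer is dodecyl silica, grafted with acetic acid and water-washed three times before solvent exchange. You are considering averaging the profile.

**Origin:** Profiles like these commonly arise when silica leaves its last wash still acidic. Three washes only reach about pH 3, and the particles remain weakly charged in 2-propanol. Coarse cores and steep gradients can persist up to about pH 5. Averaging would tie your contact time to an avoidable structure while describing neither rim nor core.

**Remedy:** Remake the fibers with silica neutralized in water, which should improve uniformity and can narrow coarse channels by an order of magnitude.

1. Find the silane dose in moles from target fraction × silica mass × specific area × silanol density / Avogadro's number. A 13% target means 0.12 mmol/g at 140 m²/g and 4 silanols/nm².
2. Graft in ethanol, water and acetic acid at 70 °C, and complete three centrifugal water washes.
3. **Add 0.1 M NaOH until the aqueous suspension reads pH 7–8.** Go slowly, since silica dissolves beyond pH 10.
4. Pellet and redisperse twice in 2-propanol, to 30–40 wt% solids.
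5. Formulate 16 wt% particles in roughly 43:21:36 by volume of 2-propanol, diethyl phthalate and 30 wt% aqueous glycerol, and spin into toluene.
6. Try several pairings of coverage and pH, beginning with 13% at pH 8 and 17% at pH 7, because each shifts the other's optimum.

**Verification:** Look for unaggregated particles with modestly more negative electrophoretic mobility in 2-propanol. A nearly unchanged contact angle is normal. Do not return to acidic particles on the theory that they adsorb and jam sooner, because the trend runs the other way. Its mechanism is not established, so rescreen if you change liquids.

Repeat the confocal profile across the entire radius. If you exchange into hexane, protect the sample with 5 vol% pentanol and saturating cetyltrimethylammonium bromide, and never use that sample for uptake measurements. Put a single width into the model only if the profile is reasonably flat, and account for large water cavities separately.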